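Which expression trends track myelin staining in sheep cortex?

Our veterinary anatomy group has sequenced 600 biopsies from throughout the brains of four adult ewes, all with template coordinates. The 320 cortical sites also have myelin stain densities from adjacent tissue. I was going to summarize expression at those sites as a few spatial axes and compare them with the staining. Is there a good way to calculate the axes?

Your 280 unstained biopsies still have coordinates, which is all that axis fitting requires. Cortex alone is fairly uniform, so contrasts with other structures can define its axes better. Normalize all 600 together and fit partial least squares of expression against standardized (|x|, y, z), choosing the component count by cross-validation. Only afterward take the cortical scores and regress staining on them jointly. The evidence for this is thin and comes from humans, so also fit the 320 alone, bootstrap the R² difference and compare with a coordinates-only baseline.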